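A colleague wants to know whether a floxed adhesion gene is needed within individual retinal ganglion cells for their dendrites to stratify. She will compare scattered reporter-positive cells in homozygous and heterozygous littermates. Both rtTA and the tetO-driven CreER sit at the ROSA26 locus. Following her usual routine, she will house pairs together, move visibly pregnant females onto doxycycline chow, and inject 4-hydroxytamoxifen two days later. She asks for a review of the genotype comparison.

The comparison needs labeled cells, and this routine will supply few or none in either genotype. These mice must begin doxycycline by about embryonic day 5, well before a pregnancy shows. Neither a big 4-hydroxytamoxifen (4HT) injection nor a sensitive reporter makes up for missing that point.

She should use timed matings, introduce the chow (1.75 mg/g is an amount to test) at E2–E4, and inject the mother once intraperitoneally at E10–E12. Sparse labeling on this schedule is dose dependent and sometimes fails altogether. Even a good regimen leaves roughly one retina in three empty.

Feeding from conception also labels cells, but some recombine without 4HT, so she could not say when the gene was lost.

A pilot should therefore compare an E0 start, an E2–E4 start and one after E5, with both doses and the injection day held constant. Each needs matching litters given chow alone. She should breed the comparison cohort only once a schedule gives enough cells to score and none in its controls.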